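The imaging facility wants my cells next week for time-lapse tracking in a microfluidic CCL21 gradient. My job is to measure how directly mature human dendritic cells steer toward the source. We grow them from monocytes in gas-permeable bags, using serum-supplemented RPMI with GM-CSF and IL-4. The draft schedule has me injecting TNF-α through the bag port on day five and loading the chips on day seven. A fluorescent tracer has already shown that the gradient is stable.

I need to drain the bags and wash away the IL-4 before any TNF-α goes in. That means pelleting the cells, giving them two or three large washes in plain RPMI, and moving them to a new bag. For the next 48 hours, their medium will be RPMI containing only 10% serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL.

A cell on a chip senses CCL21 through CCR7, just as it does on a filter. Injecting through the port would leave IL-4 acting throughout maturation, and I should then expect only a third to a half as much surface receptor. I might blame wandering tracks on the device. Topping up the bag is no remedy, because suppression persists down to 1 ng/mL. Washing just before loading comes too late, as the effect begins within hours.

I have no figure for how much steering will change in this device. To find out, I will run a matched bag that retains IL-4, stain both for CCR7, and track each with and without chemokine.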